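When ultraviolet pulses and returning fluorescence share one optical fiber, the fiber's own glow can overlap the sample's spectrum, so filters cannot separate them. It is natural to assume that the two also overlap in time, forcing you to subtract a blank or change fibers. Yet in a germanium-core double-clad fiber (Nufern SM-9/105/125-20A), with 355 nm light launched into the inner cladding, the background reaches the detector first. With a 1.6 m probe, it arrives early enough to be cut out with a time gate.

Look for this in any pulsed, single-fiber fluorescence measurement, especially if you see a signal with no sample present. Treating the whole waveform as sample emission inflates the intensity and shortens a lifetime calculated from mean arrival time. If a tenth of the signal arrives 16 ns early, that lifetime comes out 1.6 ns too short.

The likely explanation is that the fiber fluoresces mainly at its launch end, where some ultraviolet light enters the core, rather than along its whole length. Other material near the launch, such as the low-index outer cladding, could also contribute. Either way, the sample's signal requires a trip to the tip and back, which takes about 10 ns per meter of fiber, or 16 ns for 1.6 m.

Use that delay to exclude the early background, and calculate the lifetime from the later pulse alone. A workable arrangement is about 1.6 m of fiber with pulses of about 1.6 ns launched into the inner cladding, though this is not known to beat other lengths, other launches or blank subtraction. Open the gate in the valley before the sample pulse, keeping its whole rise and decay. The lifetime is the gated pulse's mean arrival time minus that of the instrument response, including transit time. With the early light removed, measured lifetimes stay stable as brightness changes.

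The separation is established for this fiber and arrangement, so confirm it on your own probe, particularly with a different fiber, wavelength or detector. At working power, record raw waveforms in every channel with the finished probe in saline and then on your dimmest realistic sample. The blank should not saturate the detector and should return to baseline before the sample pulse rises.

If background runs into the sample pulse, try a longer fiber first, and subtract the blank if the overlap remains. If the two are separate, keep your fiber and gate out the early light.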